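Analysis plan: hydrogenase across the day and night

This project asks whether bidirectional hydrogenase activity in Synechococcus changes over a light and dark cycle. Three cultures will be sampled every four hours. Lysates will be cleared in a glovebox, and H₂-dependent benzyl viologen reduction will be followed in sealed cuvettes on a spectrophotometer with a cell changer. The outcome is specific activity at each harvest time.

Every supernatant will be desalted into anoxic buffer and then given fresh reduced glutathione at 2.5 mM. Glovebox handling alone can leave about half the activity unseen and allow traces to stop early, so apparent daily changes could reflect the condition of the extracts.

Protein will be measured after desalting and set to 0.5 mg/mL. One volume will enter ten volumes of H₂-equilibrated buffer at 30°C, with 1 mM final dye, and absorbance at 545 nm will be logged for 200 minutes.

Specific activity in µmol H₂/min/mg will be blank-corrected slope per minute × mL ÷ (2 × absorbance per mM × mg protein), calibrated with titanium(III) citrate-reduced dye in the same cuvettes. To allow for lags, we will report the first and steepest half hours and minutes 120–150, treating cultures as replicates. Controls will contain thiol alone or hydrogenase-free extract.

Because the benefit is not established for this setup, one extract will first be assayed with no treatment, desalting only, and both steps.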